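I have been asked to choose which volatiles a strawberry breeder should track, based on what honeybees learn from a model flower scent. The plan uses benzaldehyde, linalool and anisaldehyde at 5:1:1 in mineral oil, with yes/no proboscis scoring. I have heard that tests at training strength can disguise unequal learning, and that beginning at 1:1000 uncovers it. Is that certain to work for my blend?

No, I can only treat it as a cheap precaution worth trying. With limonene, myrcene and β-pinene at 10:1:1 in hexane, the major compound alone equals the blend at 1:1000, and the others draw level in later, stronger tests. I am changing odorants, ratio and solvent, and rescaling the dilution might miss the useful range.

I will give two sets of roughly 30 bees identical training, then test one at training strength and one weaker but still detectable, shuffling odorant order. If only the weaker test separates the compounds, I will base my advice on it.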